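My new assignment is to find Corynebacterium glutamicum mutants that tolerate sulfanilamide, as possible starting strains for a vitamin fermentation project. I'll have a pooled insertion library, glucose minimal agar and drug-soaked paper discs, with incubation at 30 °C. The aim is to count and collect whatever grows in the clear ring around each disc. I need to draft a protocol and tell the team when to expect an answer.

My instinct is to promise an answer in two days, but that could mean reporting failure before the mutants are visible. Laboratory E. coli mutants resistant to sulfacetamide or sulfamethoxazole are slow to appear inside zones on supplemented M63 at 37 °C. People give those plates a week and recover mutants, without having directly compared earlier endpoints. I don't know whether my species and drug share the lag. Drug-free growth won't tell me, since the E. coli mutants look normal that way.

I'll make triplicate library and parent-only plates, matched for lawn density and layout and protected from drying. I'll trace the zone edges at 48 hours and take daily photographs from then until day seven, counting inside the tracings.

A late excess well above the parent plates would show a delay, though not its cause. In that case I'll score where the excess flattens and validate the late isolates. Early colonies with no later excess would let me keep 48 hours. If both sets remain bare or overgrow, I'll report the timing as unresolved and leave slow mutants open. I'm telling the team to expect the first report after a week.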